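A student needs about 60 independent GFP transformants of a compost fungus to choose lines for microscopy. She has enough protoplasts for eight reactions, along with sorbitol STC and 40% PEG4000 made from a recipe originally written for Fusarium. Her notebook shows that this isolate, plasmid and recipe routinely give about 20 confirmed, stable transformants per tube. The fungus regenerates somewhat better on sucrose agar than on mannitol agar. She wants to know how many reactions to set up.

Begin with how a colony arises. Of N protoplasts, a fraction u survive treatment and acquire the DNA stably, and a fraction r of those regenerate on the selective plate. The expected yield per tube is therefore T = N × u × r.

A regeneration test informs r but does not measure u. The sugar in the STC and PEG solutions can leave T near zero even when regeneration is excellent. This is why a fungus without a working protocol calls for crossing mannitol, sorbitol and sucrose with several PEG concentrations and counting transformants.

Here, however, the notebook supplies T directly for the same isolate, plasmid and solutions. With T near 20, u is evidently adequate in sorbitol, whatever species the recipe was written for. She can keep her buffer and scale up in the ordinary way.

Expected yields add across tubes, so k tubes give k × T transformants. Setting this equal to the target gives k = 60 / 20 = 3. Three tubes would fall short about half the time, so she should run four or five, plus a no-DNA control, and confirm the colonies as usual.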